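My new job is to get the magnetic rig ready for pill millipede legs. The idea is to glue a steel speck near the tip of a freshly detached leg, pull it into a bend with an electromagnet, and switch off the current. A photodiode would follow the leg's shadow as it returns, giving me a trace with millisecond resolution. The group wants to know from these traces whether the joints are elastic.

The magnet gives me a clean release, but what would be pushing the leg back? Taking it off the animal only removes pressure from the trunk. Hemolymph could remain inside, and gluing the base to a holder might seal it in. Finer timing won't tell me whether I'm watching fluid or a joint spring.

The mismatch is known in a Spirostreptus millipede, whose detached legs straighten in under a second while its isolated joints stay bent. I'll build the pill millipede mount around single joints, however wide their coxae turn out to be.

That means cutting the segments on both sides halfway along and attaching one stump sideways. The steel goes on the outer wall of the other stump, so that both holes stay clear. I'll keep the piece in 1× PBS and use only a few pulses, adjusting the current to match the bend angle of a whole-leg run made beforehand.

If the open joint flicks back when the current stops, I'll tell the group it is elastic. If only the whole leg does, I'll report passive extension with no demonstrated joint spring.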